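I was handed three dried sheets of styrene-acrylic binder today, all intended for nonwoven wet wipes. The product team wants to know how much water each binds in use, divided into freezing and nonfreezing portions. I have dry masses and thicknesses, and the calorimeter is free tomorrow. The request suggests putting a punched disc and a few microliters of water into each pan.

Tomorrow's numbers could be short by up to half, and I might call all the bound water nonfreezing simply because too little had got inside. Cycling the temperature would not make up for days of penetration.

So I'll move the booking and leave weighed discs in a jar of deionized water for seven days. I'm borrowing that duration from a narrow set of acrylics, which means I should weigh extras daily and state the soak time if they never settle.

Then I'll seal the wet discs hermetically, taking their gain over dry mass as total water. I'll program heat, cool, heat, cool between −60 and 60 °C at 5 °C/min and integrate the last leg. Dividing by a crystallization enthalpy, which I must record, turns the peak near −20 °C into free water and the signal near −45 °C into freezing bound water. Whatever remains is nonfreezing, and I'll express everything per gram of dry binder.

If nothing shows near −45 °C, I'll soak more discs for longer before believing it.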